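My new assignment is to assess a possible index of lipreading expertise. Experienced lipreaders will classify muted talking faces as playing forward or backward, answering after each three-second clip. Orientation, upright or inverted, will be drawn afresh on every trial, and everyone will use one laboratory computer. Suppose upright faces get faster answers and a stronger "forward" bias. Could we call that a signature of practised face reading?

Differences in equipment timing don't concern me, since there is only one computer.

What does concern me is an obvious, irrelevant abnormality coming and going during a decision about abnormality. It probably seeps into the answer, and its comings and goings may distract. An upright face would invite "forward" just by looking ordinary, while a sudden inverted one would hold up the response. That gives our whole supposed signature without any lipreading skill, and we might build an index that measures the trial sequence.

So no, we couldn't. Mixing orientations can create criterion and speed differences on its own. I could report an upright d′ advantage, which holds under either arrangement, but would flag the other two as possible response association and switching costs. To interpret them, I'll randomly assign lipreaders to mixed or blocked orientation, with equal trial counts and half the blocked group starting inverted, then test the design-by-orientation interaction.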